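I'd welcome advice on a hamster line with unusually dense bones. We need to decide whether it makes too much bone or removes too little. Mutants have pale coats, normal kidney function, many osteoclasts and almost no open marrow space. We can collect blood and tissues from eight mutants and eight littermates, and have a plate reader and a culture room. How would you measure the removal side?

People often worry that poor renal clearance will distort bone markers, but your animals' kidneys work normally. The harder problem is that you want to know how well cells perform in groups that have unequal numbers of them. An indirect measure gives credit for anything that pushes it upward, relevant or not. Cages that detect sleep through pressure sensors award too much to sedated mice, probably because lying quietly awake produces similar signals. Only recording sleep itself resolves that.

In your case the indirect measure would be serum CTX, a product of collagen breakdown, and the unearned credit would come from a large osteoclast population spread over excess bone. You could conclude that removal is healthy and start pursuing formation. That is probably why mice with almost inactive osteoclasts can show roughly 2.5 times normal CTX. Whether hamsters do so needs checking.

A ratio of CTX to the osteoclast marker TRAcP 5b won't safely rescue the blood test, as faulty cells may also secrete less of that marker. Make the decision with a resorption assay, for this line and any later ones. Since marrow is scarce, use spleens from both genotypes. Start from the mouse recipe of one million splenocytes per well in 24-well plates, with 25 ng/ml M-CSF and 50 ng/ml RANKL, and confirm that it yields hamster osteoclasts. Measure the area resorbed on bone slices per osteoclast for each animal. Call removal defective if the confidence interval for the mutant/littermate ratio lies below a margin fixed in advance from normal variability.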